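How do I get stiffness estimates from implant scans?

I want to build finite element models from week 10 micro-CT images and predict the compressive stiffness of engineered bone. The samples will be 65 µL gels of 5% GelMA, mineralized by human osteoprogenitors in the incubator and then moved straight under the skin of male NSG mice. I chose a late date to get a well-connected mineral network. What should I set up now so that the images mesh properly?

Best answer: The CT signal from such gels disappears within about five weeks under mouse skin, and no bone forms, unless BMP-2 is added. The exact week is approximate, but your plan leaves nothing to mesh at week 10, however mineralized the gels are beforehand. With BMP-2, mineralized volume grows for about two months and the implant becomes bone with marrow, enclosed in a mouse-derived shell. Load each gel at implantation with 22.5 µg BMP-2 in 40 µL fibrin glue as your starting dose, then segment the week 10 images at one threshold and mesh that bone.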